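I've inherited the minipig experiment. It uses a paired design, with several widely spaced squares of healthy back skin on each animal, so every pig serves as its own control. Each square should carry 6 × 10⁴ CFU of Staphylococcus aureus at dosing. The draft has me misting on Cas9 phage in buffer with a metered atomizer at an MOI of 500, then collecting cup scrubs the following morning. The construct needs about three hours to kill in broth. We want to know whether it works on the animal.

What has to happen after the mist lands? The phage attaches and injects, and then the bacterium must build Cas9 and the guide before anything dies. A thin spray will be gone in something like 15 minutes, far short of three hours. Dehydrated cells probably won't make much of the payload, so I could get a flat result from a perfectly good phage. Pairing the sites won't rescue that. I need a hydrogel to keep them wet.

I'll pick a sterile, water-based one without preservatives and confirm that the phage stays active and the strain stays viable in it. Particles per square are MOI × CFU, which comes to 3 × 10⁷. To fit that in 10 µL, I need stock at 3 × 10⁹ per mL. I'll blend it gently into about 40 µL of gel right before use.

Each pig gets targeting gel, non-targeting gel and blank gel, all made alike, since extra water could shift growth by itself. I'll keep two squares for the two phages in buffer. Under anesthesia, I'll dispense the gels by positive displacement, spread them edge to edge, and leave them wet. The pigs will recover separately with no loose bedding.

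The pilot matters most. Are the squares still moist at three hours and beyond? If they dry or get rubbed clean, all treatments get more volume or non-absorbent covers, and I'll pool each cover's rinse with its scrub.

For each vehicle, I'll take non-targeting minus targeting log₁₀ CFU within each pig and average those differences. If nothing shows, I'll look at my moisture records before touching the dose or guide.

I'm extrapolating from sparse mouse evidence. My buffer squares will tell me whether gel helps in pigs, though they can't separate hydration from better retention or contact.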